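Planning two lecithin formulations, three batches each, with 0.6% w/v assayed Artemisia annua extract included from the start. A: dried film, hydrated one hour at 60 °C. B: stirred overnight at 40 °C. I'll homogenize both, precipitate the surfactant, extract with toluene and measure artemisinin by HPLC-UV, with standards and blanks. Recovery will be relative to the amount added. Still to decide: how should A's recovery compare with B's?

I first ask what this recovery measures. You extract the whole homogenized preparation without separating free from encapsulated drug, so it reports total surviving artemisinin. Better entrapment by the film method would not in itself give A a higher value.

Could heat separate them? Artemisinin has an endoperoxide and a lactone that can degrade, particularly with reduced iron or alkali. If the rate rises roughly two- to threefold per 10 °C, an hour at 60 °C equals about four to nine hours at 40 °C, so the overnight preparation actually gets somewhat more exposure. For a gap of ten percentage points, though, B would have to lose roughly 15–20% overnight. That seems more than I would expect in an ordinary mildly acidic to neutral lecithin dispersion, where much of the drug is sheltered from water.

I also consider physical loss, since A could leave film on the flask and B could leave undispersed extract. Either would need to strand a tenth or so of the material to matter. Warm hydration or prolonged stirring, followed by homogenization, should prevent that, provided you sample the well-mixed dispersion and see no residue. Both then undergo the same precipitation and toluene extraction, which should release artemisinin similarly.

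I expect A and B to give similar, fairly high recoveries, as a rough estimate 80–100% of the artemisinin added and within about ten points of each other. Any small edge would probably go to A, but I would not choose between the methods on expected recovery.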